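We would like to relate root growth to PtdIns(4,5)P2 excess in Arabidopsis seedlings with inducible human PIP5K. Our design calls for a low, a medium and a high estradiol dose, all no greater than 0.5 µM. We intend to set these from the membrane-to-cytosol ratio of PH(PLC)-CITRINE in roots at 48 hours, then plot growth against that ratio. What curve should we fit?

Fix the horizontal axis before fitting anything. PH(PLC) stays cytosolic in these roots even at your top dose, whereas seedling PtdInsP2 rises enormously with dose and time. Your plot could wrongly suggest that growth is unrelated to the lipid.

At each dose, and for mock, label three sets of three six-day-old seedlings for about 20 hours, using 10 µCi of ³²P-orthophosphate per set. Separate extracted lipids by thin-layer chromatography and phosphorimage PtdInsP and PtdInsP2. Pick doses giving distinct shifts, and plot growth against the seedling PtdInsP2-to-PtdInsP ratio.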